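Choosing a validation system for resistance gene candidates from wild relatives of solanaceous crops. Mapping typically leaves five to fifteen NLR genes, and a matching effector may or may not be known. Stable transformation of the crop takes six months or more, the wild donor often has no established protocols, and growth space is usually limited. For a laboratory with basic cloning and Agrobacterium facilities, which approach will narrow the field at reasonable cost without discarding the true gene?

Use transient Agrobacterium expression to rank the candidates, in more than one host, and reserve stable transformation for the best two or three.

1. Prioritise by expression and by comparing resistant and susceptible alleles, then clone all plausible candidates from genomic DNA.
2. If the effector is known, coexpress it with each candidate in Nicotiana benthamiana at OD600 0.2 to 0.3 per strain. Include each component alone and a known matching pair, and score six to eight leaves over two to five days.
3. If it is unknown, inoculate with the pathogen a day after infiltration, provided it infects those leaves. Otherwise, screen predicted effectors. For root pathogens, use Agrobacterium rhizogenes hairy roots on the susceptible crop, which take weeks.
4. Retest candidates that kill on their own at a lower dose and in tobacco or a susceptible crop or donor relative, checking expression with GUS first. Autoactivity can be host-specific. NRC-dependent sensors may activate benthamiana's own NRC helpers, so if death persists, try the effector test in nrc2/3/4 knockout plants with a functional donor NRC that you have checked stays quiet with that candidate. Silence is also inconclusive, because a partner may be missing, so check protein and try adjacent NLRs together.
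5. Confirm the finalists in the susceptible crop, with native promoters and several independent lines.

If nothing stands out, screen more progeny for recombinants, keeping only informative seedlings to save space. Virus-induced silencing is a good alternative when a phytoene desaturase control shows that it works in the donor or a resistant introgression line.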